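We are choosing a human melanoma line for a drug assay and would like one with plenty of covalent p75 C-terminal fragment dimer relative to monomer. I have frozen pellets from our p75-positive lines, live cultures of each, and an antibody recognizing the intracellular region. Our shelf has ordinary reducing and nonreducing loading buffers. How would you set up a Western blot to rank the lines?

Make a third loading buffer containing 1% β-mercaptoethanol, because either of yours could mislead you. The usual 5% may break the dimer. With no reductant, the fragment can run as a smear with a weak monomer band, so a line might rank first simply because its monomer went missing. Aggregation is the likely but unproven cause. The transmembrane disulfide, Cys257 in rat numbering, withstands enough β-mercaptoethanol to resolve that smear.

Extract the pellets on ice with protease inhibitors and 10 mM iodoacetamide. As 1% is a single laboratory's working value, pilot one extract at 0%, 1% and 5%, leaving gaps because reductant diffuses. You want distinct bands around 25–30 and 50 kDa. Use less if you lose the upper band, or a little more if the lane still smears.

Confirm that full reduction collapses the dimer and that a mutant lacking the transmembrane cysteine does not form it. A separate culture given 10 µM compound E for 16 hours supplies a positive control.

Finally, process all lines with identical heating and timing, and record the reductant concentration beside your relative ranking.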